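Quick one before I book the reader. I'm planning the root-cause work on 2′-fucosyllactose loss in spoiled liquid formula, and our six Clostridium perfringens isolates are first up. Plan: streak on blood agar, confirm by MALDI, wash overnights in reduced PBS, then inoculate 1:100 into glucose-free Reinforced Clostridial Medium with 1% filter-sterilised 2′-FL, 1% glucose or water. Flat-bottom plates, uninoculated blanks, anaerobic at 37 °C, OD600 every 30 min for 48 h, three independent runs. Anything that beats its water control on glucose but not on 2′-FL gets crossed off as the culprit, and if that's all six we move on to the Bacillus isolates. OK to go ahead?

Suppose we cross off all six isolates and one later proves to be the culprit. How could that happen? Oxygen damage or a dead inoculum would show up as failure on glucose. Washing and dilution make nutrient carryover small, and filter sterilisation avoids heat damage to the 2′-FL. None of those seems a likely explanation.

The weaker link is that we measure extra growth, while the fault we are investigating is disappearance of a molecule. One cut removing fucose is enough to destroy 2′-FL, and C. perfringens can carry fucosidases, including ones that attack this α1,2 linkage. In formula, it could grow on the abundant lactose and protein while cleaving 2′-FL on the side. The glucose control tells us nothing about that activity.

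We might object that cleavage releases lactose, which this species ferments, so the OD should rise anyway. With fast cleavage, it probably would. But Reinforced Clostridial Medium without glucose still contains peptone, extracts and usually starch, so the water control can grow substantially. Slow cleavage, or enzyme released after growth stops, could add almost nothing visible. Our wells hold 10 g/L of 2′-FL, whereas formula contains roughly 0.2 to 2 g/L. Destroying a few percent of the test substrate could therefore be lost in the background yet correspond to a serious loss in the product. Enzyme expression may also differ between broth and formula.

I think false exclusion is a substantial risk, although I can't tell whether these isolates behave this way. Book the reader, but change the basis for crossing them off. Incubate each isolate anaerobically in the formula itself, beside uninoculated formula, and measure 2′-FL at the start and at 48 hours by HPAEC-PAD or LC-MS. We should set an isolate aside only if it grows there and leaves the 2′-FL intact.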